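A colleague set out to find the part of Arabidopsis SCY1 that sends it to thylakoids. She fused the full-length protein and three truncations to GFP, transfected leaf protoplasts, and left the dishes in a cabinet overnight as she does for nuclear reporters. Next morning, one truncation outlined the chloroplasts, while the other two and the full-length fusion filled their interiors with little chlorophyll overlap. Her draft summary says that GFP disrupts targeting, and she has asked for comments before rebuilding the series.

That summary would blame the tag for something the cabinet can explain. SCY1-GFP is imported in darkness but tends to remain stromal until the cells receive light. Under her conditions, a fully competent construct and one lacking thylakoid targeting information can look identical. Light probably helps by strengthening the proton motive force, although this remains a hypothesis.

She should keep the constructs and add an illuminated arm to the experiment. Donor plants should grow with their 12 light hours overnight and their 12 dark hours by day, which gives more healthy cells for this schedule. Each washed transfection should go into two dishes of W5 at 22 °C for 12 hours, one in the lit growth chamber and the other shielded. Ordinary growth intensity is a sensible start in the absence of a known optimum.

She should co-transfect an inner envelope marker, because chlorophyll alone cannot separate envelope from stroma, and carry a soluble stromal marker through both treatments. About 16 cells per construct and treatment should be imaged, with spectral unmixing where available, and GFP correlated against both chlorophyll and the envelope marker. Approximate chlorophyll benchmarks are zero for stroma and 0.7 for thylakoids. The rim-forming truncation should follow the envelope marker much more closely than chlorophyll.

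Wherever light brings a fusion onto chlorophyll without doing the same to the stromal marker, the illuminated dish gives its destination. Where the dishes agree, either will do. Insertion itself would need a biochemical assay.

Her existing images remain useful, since darkness isolates the choice between envelope retention and stromal release. The two released truncations must be judged again in light, as either might lack what is needed to reach thylakoids.

Meanwhile, she can illuminate the leftover cells for five hours, adding cycloheximide to a portion at the outset to test whether existing protein moves. This shortcut is less firmly established. For proteins other than SCY1, she should test the light requirement afresh.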